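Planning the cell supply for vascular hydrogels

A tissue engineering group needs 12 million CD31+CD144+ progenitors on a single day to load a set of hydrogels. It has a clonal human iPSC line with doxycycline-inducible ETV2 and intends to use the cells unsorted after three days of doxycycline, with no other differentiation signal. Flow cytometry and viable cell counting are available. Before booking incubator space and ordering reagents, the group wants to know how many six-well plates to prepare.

The natural first plan is to seed lightly in Advanced DMEM/F12 and count on growth, but most harvested cells may then be nonendothelial. Insulin, which that medium contains, lowers purity. Seed about 2 million cells per well, confirm near confluence the next day, rinse, and give 1 µg/mL doxycycline in plain DMEM/F12 daily for three days. Purity should exceed about 95%, but numbers fall. From a pilot, calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded. If yield were 0.5, the group would need twelve wells, or two plates, plus spares.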